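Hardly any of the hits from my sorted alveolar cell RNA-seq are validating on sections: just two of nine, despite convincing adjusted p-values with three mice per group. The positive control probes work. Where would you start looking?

I'd start with how the p-values were calculated. If this is single-cell data tested cell by cell, thousands of cells have been treated as independent replicates when you really have three per group. Sum the counts per mouse and rerun in DESeq2 or edgeR. Whether it's bulk or single-cell, plot all nine genes by mouse, and check that the differences don't follow one animal, sex or sort day.

If the statistics hold, my main suspect is the prep. Warm lung digestion and sorting induce genes that were never up in the tissue, and injured or mutant cells can respond differently, giving very reproducible false hits. Look for Fos, Jun, Egr1, Atf3 and heat shock genes near the top of your list. If they're there, shorten the digest, add actinomycin D or try a cold protease, and process the groups together. Cold digestion can still induce some stress genes, so check any that persist against frozen tissue.

Next comes sort composition. A little more contamination in one group can produce large fold changes, so check Scgb1a1, Foxj1, Ptprc, Pecam1 and Col1a1, along with the balance of Sftpc and Ager. If your hits track these, tighten the gates and add a dump channel.

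Finally, the sections may be missing real differences. Positive controls show that the assay works, but not that it can resolve a twofold change in a scarce transcript. If your two successes are the most abundant or most changed genes, suspect this. Count dots per cell with an alveolar cell marker, blinded and across several regions, then compare per mouse.

The most useful bench check is qPCR for all nine on snap-frozen lung, digested unsorted cells and sorted cells from the same new mice. A group difference appearing only after digestion suggests the prep, although whole lung can dilute a real cell-specific change. One present in frozen tissue points to the imaging, while one that never repeats suggests sampling noise. If it remains ambiguous, sequencing nuclei from frozen lung bypasses both digestion and the live sort.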